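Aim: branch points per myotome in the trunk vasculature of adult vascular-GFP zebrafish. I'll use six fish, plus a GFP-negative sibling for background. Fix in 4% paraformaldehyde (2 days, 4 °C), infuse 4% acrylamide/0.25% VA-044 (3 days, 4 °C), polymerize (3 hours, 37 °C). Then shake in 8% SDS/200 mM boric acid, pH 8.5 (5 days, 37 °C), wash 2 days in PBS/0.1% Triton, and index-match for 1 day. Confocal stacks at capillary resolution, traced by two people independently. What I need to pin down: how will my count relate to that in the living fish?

A branch count depends on connectivity, so the first concern is whether embedding and detergent change it. Cleared tissue can swell or shrink, altering lengths and diameters, but smooth deformation neither creates nor removes junctions, and the myotome scales with its vessels. Changing the count would require widespread capillary tearing. After two days of fixation and hydrogel embedding, with passive clearing at 37 °C, that is unlikely beyond cut or handled surfaces.

The second concern is loss of signal. SDS removes lipid, but fixed GFP is retained and generally stays fluorescent under these conditions. Some dimming is expected, although it only matters where a capillary falls below background, which the GFP-negative sibling helps define. Collapsed vessels remain traceable because the label is in their walls.

The third is optical access. Clearing does not remove melanin, so in pigmented fish the stripes can shadow underlying vessels, and resolution declines with depth. Both tracers would miss the same branches. These losses should be recognizable as dark patches or fading vessels, and can be limited by choosing fully visible myotomes, removing skin or using a pigment-deficient background.

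The count should therefore closely approximate the living fish's anatomical branch count in well-imaged myotomes, with a probable slight undercount of the faintest branches. No swelling correction is needed. The same axial levels should be compared across fish, with junctions confirmed in three dimensions, and the result will include any endothelial branches that were not perfused in life.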